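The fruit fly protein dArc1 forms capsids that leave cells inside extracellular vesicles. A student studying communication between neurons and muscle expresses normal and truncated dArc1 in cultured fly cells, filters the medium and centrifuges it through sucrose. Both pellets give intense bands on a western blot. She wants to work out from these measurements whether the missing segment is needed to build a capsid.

Declaring the segment dispensable would count all sedimented protein as capsids. In reality, band signal = capsid protein + other sedimenting dArc1, including aggregates and unassembled vesicle cargo. Filtering and spinning can recover both terms, so the total can stay high when the first is zero.

Separating them requires seeing structure. She should therefore image thin sections of producer cells and pellets by electron microscopy, comparing truncated protein, normal protein and empty vector across independent preparations. Only mutant capsids above that background justify "dispensable." This caution comes from limited Gag evidence, and her images will test it for dArc1.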